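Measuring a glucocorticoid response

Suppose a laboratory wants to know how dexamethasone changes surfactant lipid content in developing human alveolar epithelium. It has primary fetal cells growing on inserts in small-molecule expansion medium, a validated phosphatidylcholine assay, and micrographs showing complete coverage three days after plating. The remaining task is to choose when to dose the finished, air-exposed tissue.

A dose–response curve obtained by air-lifting immediately would describe tissue short of type II cells, the very cells under investigation. Their numbers rise after the sheet closes, and submersion favors that rise. Build the population with 7–14 days of submerged culture, preferably 14. Then provide 7–14 days of air exposure to mature junctions and surfactant production before dosing. Because this schedule has not been widely tested, confirm accumulation in each lot by staining for HTII-280. Surfactant proteins are unsuitable for counting, since nearly all these immature cells express them.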